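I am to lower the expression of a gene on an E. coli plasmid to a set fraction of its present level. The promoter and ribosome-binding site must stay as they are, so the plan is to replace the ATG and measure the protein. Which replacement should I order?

The natural first move is to copy the nearest value from a GFP table. But start strengths shift among GFP, RFP and lacZ plasmids in E. coli. Even with identical upstream DNA, CAA is silent in GFP and beats GTG in lacZ. I need numbers from my own gene. I'll build ATG, TTG, GTG, CAA and TAA stop versions, then assay three sequenced clones apiece at one growth phase. If they fit the table, I'll shortlist from it and confirm my pick. Otherwise I'll randomize all three bases and screen for my target level.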